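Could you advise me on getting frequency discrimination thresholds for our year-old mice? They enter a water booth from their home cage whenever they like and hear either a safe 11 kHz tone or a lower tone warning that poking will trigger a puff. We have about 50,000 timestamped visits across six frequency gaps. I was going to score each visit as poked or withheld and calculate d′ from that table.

Plot safe-visit durations first, split by poking. A spike of very short, pokeless stays probably reflects mice that weren't seeking water. Calling those "withheld" inflates false alarms and depresses d′, making hearing look worse.

If that spike exists, choose a cutoff enclosing it before you see any d′. Drop all visits below it, for both tones, poked or not, and keep longer pokeless ones. Then find where d′ reaches 1. False alarms should fall while hits largely hold. Publish the all-visit thresholds alongside, because some fast departures are real responses to the warning.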